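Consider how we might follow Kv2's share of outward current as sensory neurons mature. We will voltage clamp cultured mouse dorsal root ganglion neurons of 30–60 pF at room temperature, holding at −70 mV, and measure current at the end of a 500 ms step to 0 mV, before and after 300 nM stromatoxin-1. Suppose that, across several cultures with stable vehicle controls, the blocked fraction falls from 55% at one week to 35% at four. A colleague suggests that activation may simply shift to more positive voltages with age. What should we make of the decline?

The blocked fraction measures how much of the late current at 0 mV is sensitive to stromatoxin. It is a reasonable index of Kv2's share, because 300 nM inhibits Kv2 channels strongly at this modest depolarisation, and the toxin's other main target, Kv4.2, has largely inactivated by 500 ms. Stable vehicle controls make rundown an unlikely explanation.

The colleague is right that Kv2 channels are only partly activated at 0 mV, so the size of the required shift is worth estimating. A fall from 55% to 35% takes the ratio of sensitive to resistant current from 1.22 to 0.54. With everything else fixed, Kv2 open probability would have to drop to about 44% of its earlier value. For an activation curve with a slope factor of roughly 10 mV and an initial midpoint between −15 and 0 mV, that requires a positive shift of roughly 13 to 21 mV. A drift of a few millivolts would not suffice. Phosphorylation or altered subunit composition can produce larger shifts, although nothing here specifically points to one.

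Even a shift that large would not make the decline false. Channels that open less at 0 mV really do carry less of the current there, so the shift would be a mechanism for the change. Fewer Kv2 channels or growth of the other outward currents could equally lower the share.

The decline should be accepted as a fall in Kv2's contribution to sustained outward current at 0 mV between one and four weeks. It does not by itself establish lower channel number or the same decline at every voltage. Comparing sensitive and resistant current densities in the existing recordings will show which component changed. Tail-current activation curves would test the colleague's mechanism, bearing in mind that stromatoxin is a gating modifier whose inhibition weakens with strong depolarisation.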